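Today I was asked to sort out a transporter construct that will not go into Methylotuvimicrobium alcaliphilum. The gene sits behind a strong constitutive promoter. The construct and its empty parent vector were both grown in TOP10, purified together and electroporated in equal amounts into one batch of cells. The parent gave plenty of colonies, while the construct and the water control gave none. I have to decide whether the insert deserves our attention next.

The usual response is to blame the construct, which can mislead when it and the control come from different E. coli hosts. In this recipient, a sound plasmid may fail simply because its host lacked Dcm methylation. Both of mine came from TOP10, however, so both carry Dam and Dcm marks. The parent's success also shows that the cells are competent and that this backbone can establish. I can take the result at face value and investigate the construct.

I will check its concentration and integrity on a gel, then sequence the whole plasmid, paying attention to the replication region and resistance marker. If those are sound, I will repeat the electroporation with a fresh preparation from the same host and the same controls.

Should it fail again, my leading suspect will be the burden of strongly expressing a membrane protein. I will test a weaker or inducible promoter beside the original, compare colonies per microgram after correcting for the fraction plated, and confirm the insert by PCR.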